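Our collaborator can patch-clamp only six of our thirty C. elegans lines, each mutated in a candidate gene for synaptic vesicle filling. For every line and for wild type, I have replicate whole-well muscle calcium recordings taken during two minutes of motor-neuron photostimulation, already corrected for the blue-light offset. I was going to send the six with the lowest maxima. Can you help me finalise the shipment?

These traces arise from transmitter release filtered through muscle excitability. Muscle probably compensates for poorly filled vesicles, so your best candidates may have ordinary maxima and simply fade sooner. Rank them on that fading. Divide each ΔF trace by its own peak, then average a late window, such as 90–120 seconds, fixed beforehand using controls. Send the six lines most consistently below wild type, reviewing weak or delayed responses separately because scaling can flatter them. This ranking is unvalidated, so check it with a known loading mutant, and leave mechanism to the follow-up experiments.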